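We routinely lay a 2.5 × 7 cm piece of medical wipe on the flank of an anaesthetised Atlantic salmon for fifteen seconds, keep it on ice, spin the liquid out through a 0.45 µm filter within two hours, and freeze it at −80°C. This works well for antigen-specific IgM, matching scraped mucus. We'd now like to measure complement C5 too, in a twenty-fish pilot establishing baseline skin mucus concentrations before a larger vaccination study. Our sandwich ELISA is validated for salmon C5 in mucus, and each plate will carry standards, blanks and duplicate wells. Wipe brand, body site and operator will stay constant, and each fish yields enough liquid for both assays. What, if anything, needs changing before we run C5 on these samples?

Your ELISA is validated for C5 in mucus, so detection is covered, and standards, blanks and duplicates will track plate performance. Volume is sufficient, and keeping the brand, site and operator constant limits sampling variation. Complement can be cleaved after collection, although ice and prompt freezing should slow that.

That leaves whether the liquid reaching the plate contains the same concentration of C5 as the mucus on the fish. A wipe presents a large fibre surface to a small volume, and the filter adds another. Proteins differ in how they adsorb, and C5 could bind to either material or stay behind with retained mucins. Agreement with scraping for IgM shows that IgM gets through, but says little about a different, probably scarce protein. Your plate standards never touch the wipe or filter, so they cannot reveal such a loss, and a consistent loss would still give excellent duplicates. Since you want baseline concentrations, you could mistake poor recovery for naturally low C5 and design the vaccination study around it.

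The loss is unmeasured, but it is cheap to test. Gently scrape mucus from about five spare fish, avoiding blood, and split each sample. Prepare one portion as in your ELISA validation, without the wipe or filter. Put the other through your whole routine at a realistic volume per wipe, matching time on ice and freezing, then assay the pairs on one plate. Splitting the same mucus separates processing losses from differences between fish or skin sites. If native C5 is near the quantification limit, add salmon C5 before splitting.

Run this recovery comparison before the twenty-fish pilot. If the pairs agree within your assay's accepted tolerance, keep the wipe method unchanged. If they do not, use gently scraped mucus for C5 and keep the wipes for IgM.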